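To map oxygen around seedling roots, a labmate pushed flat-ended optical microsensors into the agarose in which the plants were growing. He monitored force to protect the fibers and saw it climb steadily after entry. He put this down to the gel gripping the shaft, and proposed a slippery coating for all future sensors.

The trace alone cannot justify that coating. Lubrication can lower force severalfold, but flat ends can also make cone-shaped cracks and squeeze the gel ahead. That can produce slopes tens of times those of a fine point cutting straight. In spare gel, he should film entry with DiI to stain the cracks, then measure force during retraction. Cones argue for a sharper tip, and a strong pull suggests friction or adhesion. Both may occur. Reports vary and these fibers are an extrapolation, so he needs to test his own sensors.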